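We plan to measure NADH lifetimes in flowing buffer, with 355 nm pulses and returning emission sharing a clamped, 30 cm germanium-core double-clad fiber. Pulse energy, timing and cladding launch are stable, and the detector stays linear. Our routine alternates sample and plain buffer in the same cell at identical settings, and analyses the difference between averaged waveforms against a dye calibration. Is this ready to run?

Most people would ask about bleaching, but the flow keeps replacing the illuminated NADH. A subtler issue is that something besides your target shines in the detection band, which misleads whenever the blank fails to reproduce it. Bacterial spore extracts read against buffer, for instance, can seem rich in dipicolinic acid because of unidentified absorbers that the buffer lacks.

Your extra emitter is the fiber. It fluoresces mainly at the launch end, giving an early burst that shortens the apparent lifetime if left in. About 1.6 m of fiber can delay the sample's light enough to gate that burst out, whereas your 30 cm gives only 3 ns.

However, your buffer trace contains the same burst, at the same size and time, and a linear detector lets it cancel. Ordinary subtraction suits this short probe, so run the plan as written.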